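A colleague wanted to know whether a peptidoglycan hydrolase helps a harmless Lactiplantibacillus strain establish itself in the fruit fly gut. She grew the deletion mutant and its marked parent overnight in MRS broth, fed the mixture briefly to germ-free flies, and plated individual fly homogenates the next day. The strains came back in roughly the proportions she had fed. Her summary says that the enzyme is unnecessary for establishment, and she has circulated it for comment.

Most people would first repeat the feeding with more flies. That would sharpen the estimate, but it would still describe only overnight cells. Some wall mutants are deformed during growth and look normal once growth stops. If they pass through the harshest part of the gut in that resting state and divide only in shelter, even a severe weakness can go largely unseen. The useful repeat therefore changes the state of the cells she feeds.

1. She should image mutant and parent in MRS during exponential and stationary phase, comparing length, width, and branching. Steady expression of the gene would not show that shape is steady.

2. Most importantly, she should feed one set of flies a mixture of stationary cells and another a mixture of exponential cells. Each strain needs its own growth curve to set the harvest, and the actual mixtures should go under the microscope.

3. She should keep viable dose, washing, and feeding time alike. Doses must be calibrated by colony counts, since odd shapes can distort optical density.

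4. For each fly, she should calculate CI = (mutant/parent recovered) / (mutant/parent plated from that fly's feeding mixture). She should then compare log(CI) between sets. The ratio of the geometric means estimates the effect of growth phase.

5. She should compete both mixtures in broth to detect general growth or handling costs. She can also test fragility in each phase with a brief stress. Flies lack bile but have an acidic midgut region, so acid is a sensible choice.

This concern rests on limited evidence from a Gram-negative organism in mice, and it may not apply here. Indices near one in both sets would support a minor role in flies at one day, while differing indices would show dependence on inoculum phase. For now, her summary should give the stationary-phase result and say that growing cells were not tested.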